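A geneticist would naturally assume that a variant with a low splicing-prediction score leaves splicing alone. However, harmful changes at branchpoints, the sites that help a cell cut out introns, can score modestly or even zero. Nobody knows why, and even a generous cutoff loses real cases.

A microbiologist might similarly trust an empty resistance-gene report. Yet the screening software's alignment cutoff can be so strict that a full-length gene with a few substitutions goes unlisted. In each field, a threshold that serves familiar positives makes most of its mistakes on one less familiar group.

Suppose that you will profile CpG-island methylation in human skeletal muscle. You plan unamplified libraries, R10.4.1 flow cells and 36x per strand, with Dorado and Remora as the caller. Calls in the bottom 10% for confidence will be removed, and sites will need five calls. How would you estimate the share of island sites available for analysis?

This plan also lets a score decide what gets examined, so ask whether the rejects have something in common.

| Part | Splicing | Resistance | Methylation |
|---|---|---|---|
| Rule | Prediction cutoff | Alignment cutoff | Five confident calls |
| Real cases lost | Branchpoint variants | Slightly altered genes | Certain island sites |
| False impression | Few harmful branchpoint changes | Few carriers | Possibly inflated methylation |

The cases share a logic, and the details for nanopore data have to be learned separately. Discarding a tenth of calls can put about 10% of island sites under the minimum even at 36x, against under 1% for random loss. The affected sites appear mostly unmethylated, and are probably ambiguous in nearly every read. Dropout must therefore be counted by context.

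Allow 10% provisionally, on top of ordinary coverage losses, remembering that the figure comes from limited evidence. In a pilot, fix the threshold genome-wide and record total calls N and passing calls V. For islands, promoters and GC-content bins, divide the number of sites with N ≥ 5 and V < 5 by all sites in that context. List sites with N < 5 separately, and subtract both losses to obtain the available share.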